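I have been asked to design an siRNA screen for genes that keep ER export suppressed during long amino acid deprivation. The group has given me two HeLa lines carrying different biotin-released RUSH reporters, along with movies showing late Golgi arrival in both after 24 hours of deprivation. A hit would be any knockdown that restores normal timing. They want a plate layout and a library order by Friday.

Before ordering, I need to know that there is suppression to rescue. Both lines depend on biotin entering and displacing cargo from streptavidin. If deprivation hinders that, my best hits could be genes for biotin handling. Other export readouts can return to normal after a day of starvation while RUSH remains slow. The cause is unsettled, and I must check our own cells.

My pilot will compare fed, 2-hour and 24-hour cultures, starting with about 20 cells per condition and three independent experiments. The early point tests whether each assay can see slowing.

Beside RUSH, I will time Golgi arrival of a self-aggregating mutant FKBP cargo, released by 50 µM SLF ligand in matching medium. I also need something untriggered, so I will SNAP-tag endogenous ERGIC-53, align new peripheral puncta at appearance, and use their initial intensity slopes as an export proxy.

If all three are slow at 24 hours, the screen goes ahead. If only RUSH is, I will tell the group that we would be screening a cargo-specific or assay-specific effect.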